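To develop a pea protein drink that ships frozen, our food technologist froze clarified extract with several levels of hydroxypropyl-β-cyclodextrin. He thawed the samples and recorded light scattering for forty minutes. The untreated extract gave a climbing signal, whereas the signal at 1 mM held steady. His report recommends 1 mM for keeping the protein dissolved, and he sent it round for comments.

Recording began only after thawing, when freezing had already done its damage. Big aggregates dominate scattering, so halting their growth steadies the signal even if most protein is insoluble. Low doses help some proteins, but others need tens of times more, so his recovery is unknown. He should freeze a series from well below 1 mM to around 100 mM, centrifuge, and calculate the precipitated fraction as 1 − A/A₀. Here A is supernatant protein absorbance and A₀ is that of never-frozen extract. The dose to recommend is where this fraction reaches zero.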